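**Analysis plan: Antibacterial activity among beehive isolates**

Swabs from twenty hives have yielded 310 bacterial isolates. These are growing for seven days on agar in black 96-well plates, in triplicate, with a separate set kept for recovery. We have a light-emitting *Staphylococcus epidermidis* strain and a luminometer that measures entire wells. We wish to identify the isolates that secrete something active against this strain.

Pouring seeded agar over each colony is the familiar approach, but it risks losing good candidates. A compound that travels poorly through gel may clear the center while cells at the perimeter keep shining, and the luminometer counts their light.

We will instead add 100 µL of nutrient broth containing log-phase reporter at 5 × 10^5 CFU/mL. Readings will follow after 24 and 48 hours in a humid 30°C incubator.

Competition alone can reduce the signal, so an isolate will qualify only when its wells reach instrument background, defined as no more than the mean of reporter-free blanks plus four times their standard deviation.

The benefit of broth varies with the reporter and is unverified for ours. We will therefore require a known hydrophobic-antibiotic producer to meet the cutoff and known nonproducers to stay above it, and will photograph a plate to check for bright edges.

Reproducible hits will proceed, unranked, to inhibition-zone and extract tests. A negative result will not exclude weak production.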